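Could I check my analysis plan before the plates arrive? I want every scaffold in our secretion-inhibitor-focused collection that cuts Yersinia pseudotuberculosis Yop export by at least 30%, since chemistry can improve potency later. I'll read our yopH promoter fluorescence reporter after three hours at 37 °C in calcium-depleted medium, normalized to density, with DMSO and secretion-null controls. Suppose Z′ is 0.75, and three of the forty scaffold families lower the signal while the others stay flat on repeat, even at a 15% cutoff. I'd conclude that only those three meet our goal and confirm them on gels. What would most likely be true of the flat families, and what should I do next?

Your reporter measures transcription, which is linked to export by feedback. When secretion is shut off, negative regulators including LcrQ stay inside and repress yop promoters. A secretion-null strain should therefore give a strong drop, but a Z′ of 0.75 only shows that you can separate full secretion from none. It says nothing about where a 30% reduction falls.

A cell exporting at half its normal rate may still clear enough LcrQ to leave yopH fully induced. Calcium depletion, besides triggering export, drives that derepression hard, and three hours of accumulating stable fluorescent protein could blur a modest delay. The reporter may therefore barely move until secretion is severely impaired. Repeating the screen or lowering the cutoff to 15% wouldn't recover compounds on that plateau.

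Could density normalization be hiding hits instead? Low calcium also restricts growth in secreting Yersinia, so inhibitors may raise density, but that would tend to lower normalized fluorescence and help detection. Fluorescent compounds could mask a few responses, though hardly across thirty-seven families, and your DMSO controls cover the solvent. The feedback problem is the one that survives, and it affects exactly the weak inhibitors you want.

Given a collection focused on secretion inhibitors, I think it likely that some flat families cut export by at least 30%, although I can't predict how many. Treat them as unresolved and extend your gels to representatives of all forty families, ideally two or three members each. Quantify supernatant Yops in replicate under the same conditions, normalized to density, alongside a dilution series of DMSO supernatant to show that you can resolve a 30% drop. Choose your scaffolds from that direct measurement.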